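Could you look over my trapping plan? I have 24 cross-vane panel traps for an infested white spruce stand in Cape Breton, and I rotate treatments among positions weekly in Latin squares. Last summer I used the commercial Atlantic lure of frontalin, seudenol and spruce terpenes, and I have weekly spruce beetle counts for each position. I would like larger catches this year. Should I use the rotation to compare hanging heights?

Use it to compare blends first. Despite its name, the Atlantic lure is a poor match for what eastern spruce beetles emit. MCOL, seudenol and spruce terpenes, without frontalin, is closer, and in New Brunswick you could expect roughly four to ten times the catch. The evidence is geographically narrow, so confirm the gain with your beetles and panels.

Get a local pheromone profile and adjust the candidates if it differs. Then run six Latin squares with four treatments: the Atlantic lure, the Rocky Mountain lure, the eastern blend, and that blend plus frontalin. The last pair tells you whether omitting frontalin itself helps. Keep height and terpenes constant, with traps at least 15 m apart.

Count by species and sex, separating out eastern larch beetles. Because your lures move, retain the weekly counts and fit a Poisson mixed model, count ~ lure + week + (1 | square/position), with week as a factor. Check overdispersion, test lure by likelihood ratio, and choose the winner using Tukey-adjusted contrasts.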